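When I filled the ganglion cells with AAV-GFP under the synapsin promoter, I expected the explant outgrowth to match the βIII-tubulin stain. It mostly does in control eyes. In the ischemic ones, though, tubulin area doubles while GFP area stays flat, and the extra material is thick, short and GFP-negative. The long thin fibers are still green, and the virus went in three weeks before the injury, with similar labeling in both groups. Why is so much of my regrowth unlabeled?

Most likely the extra material is glial. Ischemia activates Müller cells and astrocytes, which spread from explants as short, thick processes and can stain with βIII-tubulin antibodies, through either low-level expression or background binding. Synapsin-driven GFP would leave them dark. Since your long, thin fibers are still green, the flat GFP result is probably the better estimate of axon growth, and I wouldn't report the doubling as regeneration yet.

The second possibility is sprouting from neurons the virus missed, such as amacrine or bipolar cells, whose processes tend to stay near the tissue. Less likely, injured ganglion cells have turned down the promoter or are making stunted sprouts with little GFP. Similar labeling between groups argues against this, especially if you assessed it after culture.

The quickest check is to reopen your images and look at the nuclear channel, if you have one. Nuclei within the thick structures beyond the edge point to migrating cells, although glia can also extend processes while their nuclei stay behind. Then stain a few explants from each group for GFAP or vimentin alongside tubulin and anti-GFP, and examine single confocal planes, because axons often run on top of glia. Include a control without primary antibody, since ischemic retina takes up serum IgG that an anti-mouse secondary can detect in rodent tissue.

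Overlap with glial markers settles it. If anti-GFP reveals the processes, they came from transduced neurons and were simply too dim. If both are negative, try SMI-312 for axons and MAP2 for dendrite-like sprouts, and follow a few back to see whether their cell bodies are RBPMS-positive.

For the analysis, count GFP-positive fibers crossing a line beyond the thick fringe, perhaps 300 to 500 µm out, and report glial spread separately. Area gives wide processes far too much weight. Also count surviving GFP-positive ganglion cells per explant: if ischemia killed many, unchanged total outgrowth could mean that each survivor is growing more.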